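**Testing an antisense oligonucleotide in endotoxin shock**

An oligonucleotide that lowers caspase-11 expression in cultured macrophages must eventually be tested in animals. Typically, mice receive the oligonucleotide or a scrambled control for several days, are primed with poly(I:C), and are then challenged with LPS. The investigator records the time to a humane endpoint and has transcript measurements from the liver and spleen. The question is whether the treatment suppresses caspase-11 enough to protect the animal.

The LPS dose determines what protection means. At doses that most *Casp11*−/− mice survive, even primed animals may need TLR4 to die, so unintended suppression of TLR4 would mimic successful knockdown. Use the lowest challenge at which primed *Tlr4*−/− mice, followed past 48 hours, reliably succumb while *Casp11*−/− mice still fare better. Then look for protection in the *Tlr4*−/− strain. About 25 mg/kg in PBS is a starting point, but it rests on a single colony and needs local titration. Accept that roughly three quarters of caspase-11 knockouts will also be lost.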